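Intracellular staining is meant to reveal which blood cells make interferon on meeting a virus. A drug stops secretion, and whatever accumulates afterwards is stained. Sooty mangabey cells respond quickly and soon stop, so if the drug goes in late, much of their interferon has already left and they can seem unresponsive.

Users of any assay should recognise the difficulty: when a positive result lasts only briefly, a delayed observation looks just like a true negative.

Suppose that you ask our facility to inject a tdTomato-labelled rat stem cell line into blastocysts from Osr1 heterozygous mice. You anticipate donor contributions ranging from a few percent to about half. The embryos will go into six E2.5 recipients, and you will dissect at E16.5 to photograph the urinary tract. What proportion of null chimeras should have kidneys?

Expect few or none, even from a good line, because this positive result is short-lived too. Rescued embryos correspond to the early interferon, and your dissection to the delayed drug. Rescue requires about 30–40% rat cells in the tail, a level reportedly fatal by around E14.5, probably through heart defects. You would see the weak chimeras that remain, and might discard a useful line.

Unlike secretion, this loss has no established blocker, so book the dissection for E13.5, eleven days after transfer. E14.5 leaves no margin. Bring us every tail for flow cytometry, and plot kidney number against chimerism for each genotype. Expect rescue only in nulls that reach the threshold range. To see later differentiation, keep some kidneys on filters in DMEM with 10% serum for five to seven days.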